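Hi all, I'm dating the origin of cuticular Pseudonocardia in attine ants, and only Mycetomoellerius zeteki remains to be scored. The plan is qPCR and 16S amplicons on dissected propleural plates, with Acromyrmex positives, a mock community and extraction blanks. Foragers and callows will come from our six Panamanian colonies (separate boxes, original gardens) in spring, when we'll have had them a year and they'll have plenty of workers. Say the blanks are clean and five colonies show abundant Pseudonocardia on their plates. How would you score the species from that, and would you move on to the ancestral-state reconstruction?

Abundant Pseudonocardia in five colonies would show that the bacterium is on those ants' plates after a year in your laboratory. The reconstruction will read a positive as saying that M. zeteki carries it in nature, as a trait of the lineage. To get from one to the other, the signal has to be real, it has to come from the cuticle, and the association has to predate collection.

Your design handles the first two well. Clean blanks argue against reagent contamination, the mock community and Acromyrmex positives show that detection works, and dissecting the plates largely excludes gut contents. High qPCR abundance also makes a few stray cells an unlikely explanation.

Nothing yet establishes when the bacteria arrived. By spring, most or all of the workers will have been reared in captivity, and if your Acromyrmex or other attines live nearby, shared forceps, food or escaped workers offer a route for colonisation. Separate boxes and original gardens reduce that risk without closing it. Five positive colonies are not five independent confirmations when all share a facility, and positive callows would show that the bacterium passes to young workers, which an acquired strain could also do. Nor would short 16S reads settle the source, since native and transferred strains can be identical over the amplicon.

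The association may well be natural, but a captive acquisition coded as presence could erase a real loss or shift an inferred gain, depending on where the species falls in your tree. I would record it as present in captivity, with the wild state unknown, and hold the final reconstruction for one check.

Run the same plate assays on workers preserved directly from the field, using ethanol vouchers from the original collection if you have them, or fresh samples from several Panamanian nests otherwise. If they carry abundant Pseudonocardia, score the species present and proceed. If well-preserved workers of comparable ages are consistently negative, score it absent in the sampled population. If field material is unobtainable, proceed with that tip coded as unknown.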